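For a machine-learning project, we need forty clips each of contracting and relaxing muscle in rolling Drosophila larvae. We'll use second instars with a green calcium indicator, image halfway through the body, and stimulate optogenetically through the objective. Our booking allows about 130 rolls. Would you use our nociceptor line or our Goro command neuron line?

Your quotas assume that both classes will turn up freely, yet the cue comes from where the camera sits. Animals that steer by a cue tend to show a fixed observer the same part of their response, so the way you start a behavior can sort your data before you label it.

Each half-depth clip contains one class, and nociceptors tell the larva which side was stimulated. You therefore risk using up the booking with one folder overflowing and the other short.

The short one would be relaxation. Larvae roll toward nociceptive input, leaving the muscles that face the objective contracting in about 80% of rolls, probably because the light excites nearby nociceptors most. Forty relaxing clips would call for roughly 240 rolls. Use Goro, which acts downstream and produces both views. Its ratio is uncertain, so label the first twenty rolls by phase and check that the rarer class is on course to reach forty.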